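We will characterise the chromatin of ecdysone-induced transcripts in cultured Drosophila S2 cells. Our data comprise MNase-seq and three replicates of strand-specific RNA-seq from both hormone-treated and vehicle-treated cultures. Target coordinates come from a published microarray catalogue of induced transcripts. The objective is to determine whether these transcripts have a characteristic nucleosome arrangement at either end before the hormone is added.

Induction will be verified for every target before profiles are interpreted. Otherwise, a minority of constitutively active genes with open promoters could make the whole class appear open in advance.

RNA coverage will be scaled per ten million mapped reads and averaged across replicates. Targets will count as confirmed where the per-nucleotide ratio (hormone + 1)/(vehicle + 1) is sustained at about two or more. As this threshold is untested in our system, we will repeat the analysis at 1.5 and 2.5. Unresponsive targets will be considered doubtful if well covered and undecided if faint.

Occupancy will be plotted separately for the entire catalogue, confirmed targets and unconfirmed targets, using unscaled 500 bp windows around each end. Other coding genes and stable noncoding transcripts will serve as references, and boundaries will be checked against independent end maps.

Conclusions will rest on the confirmed targets. Features found chiefly in the unconfirmed group will not be attributed to induced transcripts. Features that persist will be assessed for contributions from nearby genes and MNase sequence preference.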